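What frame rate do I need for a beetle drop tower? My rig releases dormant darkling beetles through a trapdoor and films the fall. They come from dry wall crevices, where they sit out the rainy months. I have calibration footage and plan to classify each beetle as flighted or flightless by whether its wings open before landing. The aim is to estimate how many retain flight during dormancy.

Wing opening reflects motivation as well as capacity. Your trapdoor is essentially a mechanical toss, which dormant fliers may ignore, so any frame rate could show apparent total flight loss.

Aim the camera at a wet earthen tile instead, half immersed in a tray with open water all around it. Set the beetles on top. Animals that seek dry crevices now have cause to leave and need wings to do it. Score the proportion flying within a set interval, tallying swimmers separately. Evidence across species is lacking, so try both rigs on separate batches.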